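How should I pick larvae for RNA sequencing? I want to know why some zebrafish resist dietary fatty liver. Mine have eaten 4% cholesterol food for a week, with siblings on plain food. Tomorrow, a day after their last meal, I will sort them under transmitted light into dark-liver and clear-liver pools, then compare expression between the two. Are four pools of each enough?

**Best answer:** Cholesterol-fed livers keep darkening over two days without food, so many of your "resistant" larvae would be responders scored too early. Extra pools cannot fix that. Keep both diet groups in clean, food-free water for 48 hours before sorting. One day is little better than none and misses roughly a quarter of responders. Check that equally fasted controls stay clear, since starvation can itself cause steatosis. The timing rests on small samples, so follow some individuals at 0, 24 and 48 hours. You may have very few clear larvae left to sequence.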